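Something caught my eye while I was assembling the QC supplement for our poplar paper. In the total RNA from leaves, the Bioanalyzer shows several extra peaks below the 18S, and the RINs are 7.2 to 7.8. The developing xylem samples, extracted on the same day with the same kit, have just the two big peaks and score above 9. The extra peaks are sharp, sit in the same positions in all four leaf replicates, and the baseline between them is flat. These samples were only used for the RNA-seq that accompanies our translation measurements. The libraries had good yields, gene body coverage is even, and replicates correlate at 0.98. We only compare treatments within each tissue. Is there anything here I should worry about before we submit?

No, your RNA sounds fine. The extra peaks are almost certainly chloroplast rRNAs, namely the 16S and the pieces into which the 23S is naturally cleaved. Leaves have plenty of these, while developing xylem has very little. The RIN algorithm reads them as breakdown products, so intact leaf RNA commonly scores around 7 to 8.

Real degradation would give a raised, smeared baseline and, in poly(A) libraries, coverage skewed toward the 3′ end. Your sharp, reproducible peaks, flat baseline and even coverage all point to intact RNA, and the RIN difference between tissues doesn't enter your comparisons.

For the supplement, I'd do the following:

1. Show one representative trace per tissue, with the cytosolic 18S and 25S and the plastid peaks labeled.
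2. Report the RINs as measured, next to the gene body coverage plot.
3. Add this to the legend: "Additional peaks in leaf samples are consistent with chloroplast rRNAs, which lower RIN values in photosynthetic tissue independently of degradation."

There's no need to re-extract or rerun anything, so go ahead and submit.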